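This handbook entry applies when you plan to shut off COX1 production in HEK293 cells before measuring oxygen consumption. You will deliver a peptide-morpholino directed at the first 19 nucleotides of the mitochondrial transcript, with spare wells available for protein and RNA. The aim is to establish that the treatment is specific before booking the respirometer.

1. Prepare blocker, internal-site (181–199) and peptide-only wells, starting at 2 µM with 2 µM Endo-Porter throughout. The controls reveal effects of delivery and of a nonblocking morpholino.
2. At 24 hours, label with [35S]methionine under emetine. New protein is the direct test of silencing.
3. Measure COX1 mRNA separately, and never assume it is constant. In one human line, this blocker causes a fast, strong loss that can be misread as toxicity. Its cause remains unresolved.
4. Use DNase-treated RNA, primers clear of the binding sites, and nuclear and untargeted mitochondrial references. These guard against DNA signal and assay interference, and show selectivity. Stay within 48 hours, as other transcripts can dip later.
5. Before using thiamphenicol as a control, try it with and without blocker. Inhibitor responses vary among labs, and an absent RNA drop doesn't itself discredit the morpholino.
6. Retitrate or redesign if synthesis persists. Check toxicity and mitochondrial DNA if untargeted RNAs fall. When only COX1 is affected, record any depletion and book the respirometer.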